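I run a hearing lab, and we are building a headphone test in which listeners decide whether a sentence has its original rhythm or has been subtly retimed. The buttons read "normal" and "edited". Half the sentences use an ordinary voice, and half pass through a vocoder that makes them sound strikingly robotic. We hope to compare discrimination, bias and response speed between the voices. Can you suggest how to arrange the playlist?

Play each voice in its own block, separated by a rest, and let half your listeners hear the robotic block first. Inside blocks, shuffle equal numbers of original and retimed sentences.

A robotic voice already sounds edited. In a fully shuffled playlist, listeners may partly judge the voice and lose time readjusting, creating bias and speed differences unrelated to rhythm perception. Blocking should reduce those while preserving real discrimination differences.

This extrapolates from limited work on faces. To verify it, randomize listeners between equally long shuffled and blocked playlists and compare the voice effects.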